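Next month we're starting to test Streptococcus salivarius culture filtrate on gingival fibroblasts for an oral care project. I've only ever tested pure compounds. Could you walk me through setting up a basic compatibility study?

Run a dose-response viability study as you would for a compound, with uninoculated broth as the vehicle control at every dose, because broth alone can harm fibroblasts.

1. Grow the strain to early stationary phase in BHI or your production medium, recording OD, viable count and pH.
2. Spin, adjust to pH 7.2 to 7.4, pass through a 0.22 µm PES filter and freeze aliquots at −80 °C. Plate some to check sterility, and process the control broth identically.
3. Seed low-passage fibroblasts at about 5,000 per well in 96-well plates and leave overnight. Fill the outer wells with PBS to limit evaporation.
4. Apply 1, 2.5, 5, 10 and 20% filtrate in triplicate for 24 and 72 hours, keeping serum constant. Include untreated cells and 0.1% Triton X-100 as a kill control.
5. Check morphology, replace the medium and read viability with resazurin. Include cell-free blanks, since filtrates can reduce the dye.
6. Repeat with three independent filtrate batches, ideally across several donors.

Viability below 70% of untreated is the usual cytotoxicity threshold, and live/dead staining helps settle borderline results. If the broth itself is toxic, normalising to it is unreliable, so lower the dose until broth alone leaves about 90% viability, going below 1% if needed, or condition antibiotic-free cell medium with washed bacteria. Recheck that limit if you change cell type or broth, since tolerance varies. For a rinse or toothpaste, also test a two-minute exposure at the intended strength and pH, followed by 24 hours of recovery.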